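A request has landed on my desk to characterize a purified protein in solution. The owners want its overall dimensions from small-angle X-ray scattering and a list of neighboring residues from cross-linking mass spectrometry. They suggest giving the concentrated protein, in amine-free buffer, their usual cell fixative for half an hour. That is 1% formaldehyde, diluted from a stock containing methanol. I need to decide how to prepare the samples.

Will I still be measuring the protein they gave me? With purified tubulin, microtubules, ovotransferrin or bovine serum albumin, that dose produces aggregates or disrupted assemblies inside 10 minutes, while most links can remain structurally plausible. I can't assume this protein responds alike, but if so, I'd report false dimensions with a convincing contact list.

So I'll compare untreated, fixed and methanol-only aliquots, matching the methanol to the fixative and keeping the working concentration and buffer. I'll collect scattering at 10 and 30 minutes and subtract backgrounds. The warning signs are a rise below a scattering vector of about 0.5 nm⁻¹, or lost oscillations if it forms an assembly.

A change with methanol alone means repeating with methanol-free stock. A change only with fixative means trying fresh bis(sulfosuccinimidyl)suberate (BS³), which preserves overall shape in those four systems. I'd start at 1 mM for 30 minutes at pH 7.4, quench with 20 mM Tris-HCl at pH 8, recheck scattering and confirm linkage on a denaturing gel. If nothing changes, I'll measure the dimensions using their recipe.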